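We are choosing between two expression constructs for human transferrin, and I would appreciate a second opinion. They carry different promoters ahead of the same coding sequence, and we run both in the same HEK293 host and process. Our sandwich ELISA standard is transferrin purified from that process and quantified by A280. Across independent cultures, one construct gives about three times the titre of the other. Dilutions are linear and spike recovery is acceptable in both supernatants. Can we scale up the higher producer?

Reading everything against one standard is the usual practice, and it can mislead when samples contain different protein variants, which may be detected unequally after capture despite similar antibody affinities. Your constructs, however, encode the same protein, made in the same host and process as the standard. Your calibration is therefore already matched, and separate standards would add nothing.

Go ahead with the shared curve. Use wells within its working range, multiply by their dilution factors, and compare mean titres across the independent cultures. On the data you describe, scale up the higher producer.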